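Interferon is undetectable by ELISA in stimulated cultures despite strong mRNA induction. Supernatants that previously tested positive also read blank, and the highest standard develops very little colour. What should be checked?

The ELISA itself has most likely failed, since both the top standard and known positives are affected. A bad standard alone would not blank the positives, so check the shared reagents first.

Start with the conjugate and substrate. Assuming an HRP kit, mix a little working-strength conjugate with TMB, which should turn blue within a minute or two. If it does not, repeat with fresh TMB. Colour then implicates the old substrate, while none points to the conjugate or its diluent. Make sure no buffer contains sodium azide, which inhibits HRP.

If that test passes, check for an omitted, expired or overdiluted detection antibody, and confirm the order of additions. For self-coated plates, check the capture antibody dilution and use a high-binding plate with the specified coating buffer, free of carrier protein. Bring reagents to room temperature, keep wells from drying, and read at 450 nm after stopping.

Before using more samples, run a strip or two with freshly reconstituted standard, a blank and a known positive, using fresh reagents. The top standard should typically exceed an OD of 1.5. If it still fails, request a replacement kit, or measure type I interferon with reporter cells.

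Keep the supernatants aliquoted at −80 °C meanwhile. Only investigate secretion or harvest time if they remain negative once the controls work.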